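Whatever is added in great excess to support a process may also restrain it, because faint side effects scale with concentration.

Mass spectrometrists meet this when watching enzymes build iron-sulfur clusters. Ammonium acetate sprays well but retards the reaction, possibly by occupying an enzyme's substrate site. Ammonium formate interferes less. A buffer can therefore excel at its technical task while harming the activity under study.

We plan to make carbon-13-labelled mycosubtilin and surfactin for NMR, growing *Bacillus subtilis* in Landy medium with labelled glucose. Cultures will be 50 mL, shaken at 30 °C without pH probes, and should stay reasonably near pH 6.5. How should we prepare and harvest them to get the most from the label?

These flasks also need an auxiliary chemical in quantity, enough for it to affect production. Picking MES for its tight pH control resembles picking acetate for its spectra, and could waste expensive label on a small harvest.

For reasons unresolved, 100 mM MES can yield only about one-sixth as much mycosubtilin as MOPS, which is worth its slightly larger drift.

1. Use MOPS alone at 100 mM, adjust to pH 6.5 at growth temperature, and filter-sterilise.
2. Rehearse without label, sampling every 12 hours to at least 72.
3. Time the harvest from both curves, since surfactin can accumulate after 48 hours, while mycosubtilin tends to persist in this recipe but can dwindle in others.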